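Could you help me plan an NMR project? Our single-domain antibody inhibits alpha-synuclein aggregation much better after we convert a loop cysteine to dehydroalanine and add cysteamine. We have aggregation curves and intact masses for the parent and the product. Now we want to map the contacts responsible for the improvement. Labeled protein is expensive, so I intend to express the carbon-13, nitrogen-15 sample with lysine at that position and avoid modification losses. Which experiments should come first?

Start with an unlabeled activity comparison, because you could otherwise map a protein that lacks the improvement. Your reaction produces D and L residues at that site and might alter the loop's conformation. Encoded lysine is exclusively L. Such gains can disappear on encoding, although the frequency and cause are unknown.

Run matched dilutions of parent, cysteamine product, lysine mutant and lysine mutant carried through both reactions. Fit unseeded curves for the combined elongation and nucleation constants, k₊kₙ and k₊k₂, and measure elongation separately with about 30% seeds. Label the mutant only if it reproduces the product's concentration dependence and inhibits the same steps.

Until then, reserve enough isotope to express the cysteine precursor and absorb the modification losses. Follow the reactions by LC-MS and reassay the labeled batch, since equal masses can hide different epimer ratios.

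Then assign the spectra and compare synuclein titrations of parent and active product. Watch for doubled loop peaks, which may represent the two epimers, and do not assume that the stronger set belongs to the active species.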